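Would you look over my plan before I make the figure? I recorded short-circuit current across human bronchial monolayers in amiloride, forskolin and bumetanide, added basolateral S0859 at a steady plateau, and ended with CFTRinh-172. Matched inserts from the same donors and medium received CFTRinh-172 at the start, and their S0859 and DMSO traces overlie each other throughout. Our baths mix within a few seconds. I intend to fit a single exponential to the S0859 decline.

Go ahead with that fit. It becomes misleading when S0859 sets off a brief rise in current, tentatively attributed to calcium-activated chloride channels, that overlaps the decline. Such a rise survives CFTR block, so it would have separated the drug and DMSO traces in your pretreated inserts. Yours coincide, under the same culture conditions as the test inserts. You therefore have no reason to add CaCCinh-A01, subtract a blocked trace or discard extra early data.

Begin once mixing is complete and fit I(t) = I∞ + A·exp(−t/τ), stopping before the final CFTRinh-172 addition. Here I∞ is the level the current approaches, A is the size of the decaying component, and τ is the time constant. Fit each insert separately, inspect the residuals and summarize by donor. Use the current after CFTRinh-172 as zero when expressing the drop as a fraction of CFTR current.

In the legend, describe τ as apparent, because it includes the time S0859 takes to reach its target.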